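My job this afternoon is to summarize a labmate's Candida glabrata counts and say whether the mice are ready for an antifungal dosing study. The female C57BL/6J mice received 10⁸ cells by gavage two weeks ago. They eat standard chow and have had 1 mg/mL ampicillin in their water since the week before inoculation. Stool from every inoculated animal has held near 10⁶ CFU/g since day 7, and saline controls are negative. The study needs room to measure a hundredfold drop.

Do I need to worry about sparse counts or spontaneous loss? Those are concerns with undisturbed gut bacteria, where carriage may sit near 10³ CFU/g or end within days. Labs differ on that, so an untreated design would need a local pilot. These mice are drinking ampicillin, though, and their high plateau suits our purpose. I'll use the ordinary dilution counts, plot log CFU/g for each mouse, and confirm that 10⁴ CFU/g is comfortably above our detection limit. Then I'll mark the cohort ready for randomization, describing it as antibiotic-treated.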